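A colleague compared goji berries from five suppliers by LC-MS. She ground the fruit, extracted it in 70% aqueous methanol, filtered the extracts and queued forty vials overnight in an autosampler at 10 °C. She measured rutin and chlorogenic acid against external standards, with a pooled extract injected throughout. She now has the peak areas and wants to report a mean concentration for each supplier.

Her procedure is sound. A chilled tray causes trouble with goji extracts when the targets are very apolar carotenoid esters, such as zeaxanthin dipalmitate. These can lose signal as they wait, probably by crystallizing, and are better held at 20 °C with an antioxidant. Her targets, however, are polar phenolics in aqueous methanol, which stay dissolved at 10 °C. She should keep that setting, review the pooled injections as usual, convert the areas with her calibration curves, and report each supplier's mean and spread.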